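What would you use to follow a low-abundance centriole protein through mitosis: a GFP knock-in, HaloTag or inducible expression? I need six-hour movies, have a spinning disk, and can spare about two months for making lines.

I'd make an endogenous HaloTag knock-in and label it with JFX650 or JF646. These dyes are bright and photostable, and far-red light means less background and less harm to mitotic cells. Native expression also matters, because excess centriole protein can form aggregates or extra centrioles. Two months is tight but realistic in a line such as RPE-1.

1. In weeks one and two, order two or three guides and a donor with 500 to 800 bp arms and a flexible linker. Tag whichever end is known to tolerate it. Start from a line with a green centrin marker if you can, so you can track centrioles when your protein is faint.
2. In week three, electroporate Cas9 ribonucleoprotein and donor. Include a separate selection marker, since the signal may be too dim to sort on.
3. In weeks four to eight, select and grow clones, imaging the pool meanwhile. Confirm by junction PCR and sequencing, favor homozygotes, and check centriole number and mitotic duration in two clones.
4. Label with 100 to 200 nM dye for 30 to 60 minutes, wash three times, and allow 30 minutes in fresh medium. Protein made afterward will be unlabeled, so if turnover is fast or you are measuring recruitment, keep about 10 to 20 nM dye present.
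5. Image at 37 °C with a 60x or 100x high-NA objective and focus lock. Start with 100 to 200 ms exposures at low power, every three to five minutes, with 0.5 to 0.7 µm steps over about 15 to 20 µm, because centrioles rise as cells round up. Choosing G2 cells with two centrin pairs will catch more divisions.

A GFP or mNeonGreen knock-in is better if the protein proves bright enough and you want to avoid labeling. Inducible expression suits mutants or a locus that resists editing. I'd make that pool in parallel as insurance, using the lowest doxycycline dose that gives a visible signal.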